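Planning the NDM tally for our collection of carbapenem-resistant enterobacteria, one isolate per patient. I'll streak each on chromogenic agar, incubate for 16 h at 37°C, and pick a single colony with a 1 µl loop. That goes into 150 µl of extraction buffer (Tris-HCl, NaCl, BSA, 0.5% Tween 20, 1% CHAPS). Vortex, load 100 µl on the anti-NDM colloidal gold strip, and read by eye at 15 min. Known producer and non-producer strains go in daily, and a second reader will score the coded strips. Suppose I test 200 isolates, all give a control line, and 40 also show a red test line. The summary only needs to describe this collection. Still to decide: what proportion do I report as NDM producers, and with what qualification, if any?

The strip is a sandwich immunoassay. Detergent releases NDM from the cells, gold-labelled antibody binds it, and a second antibody captures the complex in a narrow band, which appears red. The control line shows that the liquid and conjugate have migrated properly. A colony supplies plenty of enzyme from a typical producer, so a positive is direct evidence that the isolate makes NDM.

The colonies will be coloured, so could pigment from the chromogenic agar imitate or hide a line? To imitate one, it would have to travel up the membrane and collect specifically at the capture band. To hide one, it would have to darken the membrane substantially. About 1 µl of colony in 150 µl of buffer is a roughly 150-fold dilution, and the usual chromogenic products are poorly soluble precipitates that tend to remain with cell debris in the sample pad. Anything that does migrate has no particular affinity for the anti-NDM antibody and would give at most a faint, diffuse tint. That would neither resemble nor conceal a sharp red band. All 200 control lines being visible also argues against obscured membranes. Pigment gives me no reason to adjust the count or reculture on another medium.

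All 200 tests are valid, and each patient contributes once, so the calculation is 40/200, or 20%. The daily control strains and second reading of coded strips cover routine performance and reading errors. Because I am testing the whole collection and describing only that collection, no sampling confidence interval is needed.

The summary will read: "Of 200 carbapenem-resistant enterobacterial isolates, one per patient, 40 (20%) were NDM producers by lateral flow immunoassay. All tests were valid." Naming the method and denominator is all the qualification it needs.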